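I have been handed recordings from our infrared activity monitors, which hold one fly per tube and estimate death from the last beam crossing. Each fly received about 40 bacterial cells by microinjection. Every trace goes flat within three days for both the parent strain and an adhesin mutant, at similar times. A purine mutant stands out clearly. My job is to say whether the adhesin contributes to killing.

These traces end when bacteria outrun a fly's defenses, and at a fully lethal dose a mildly impaired strain may do so just as quickly. Precise timing cannot rule that out, and the purine mutant only shows that gross defects register. I will request threefold dilutions until about 5–10% of parent-infected flies survive, then compare strains there and threefold higher by log-rank test, with plated doses and longer recordings. Until then, I can report no detected difference at 40 cells, but I cannot call the adhesin dispensable.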